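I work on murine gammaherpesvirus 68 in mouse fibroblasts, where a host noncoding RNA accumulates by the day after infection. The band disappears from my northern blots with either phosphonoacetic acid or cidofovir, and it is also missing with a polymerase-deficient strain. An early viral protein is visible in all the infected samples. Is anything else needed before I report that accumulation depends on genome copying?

Most people would count those as three independent confirmations, but they have one side effect in common. Each leaves fewer genomes to transcribe, so a response to the quantity of viral RNA could vanish every time. One early protein cannot show that overall expression is preserved.

The most useful addition is an existing mutant that cannot replicate for a different reason but remains transcriptionally busy. In HSV-1, loss of ICP4 does this because immediate-early transcripts are overproduced. Regulatory mutants of your virus may be nearly silent, so measure their output.

Run the candidates beside mock, wild type and your current blocks. Put spike-ins into equal masses of total RNA before depleting rRNA, check that rRNA is steady, and sequence. Compute (viral reads / spike-in reads) × 1,000,000. Scaling by library size would be distorted by differences in host shutoff.

A single nonreplicating inducer, confirmed by genome qPCR and a second assay of your RNA, rules out a strict requirement. If none induces, dependence is plausible, but remains confounded unless some match the viral RNA level of an inducing infection.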